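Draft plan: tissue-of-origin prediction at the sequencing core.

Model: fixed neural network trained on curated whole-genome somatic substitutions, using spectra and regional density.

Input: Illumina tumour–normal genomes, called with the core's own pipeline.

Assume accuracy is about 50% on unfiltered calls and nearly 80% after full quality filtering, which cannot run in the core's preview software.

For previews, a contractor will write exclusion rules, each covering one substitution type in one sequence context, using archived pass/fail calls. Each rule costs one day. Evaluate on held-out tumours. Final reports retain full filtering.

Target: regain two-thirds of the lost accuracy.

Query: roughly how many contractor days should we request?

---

The target is about 70% accuracy. With 96 trinucleotide substitution classes, evenly spread errors would imply some 64 rules, but I would not expect either the errors or their effects to be even.

Matched normals should remove most germline variants, leaving technical artefacts as the main suspect. These arise from the DNA's own chemistry. Guanine oxidized during preparation pairs with adenine and produces C>A calls with strong context preferences, while certain G-rich sequences provoke Illumina errors, notably T>G. Such calls can pile up in a handful of classes and outnumber real mutations there.

A network trained on curated genomes will read those spikes as biology. They can mimic a tissue's signature, depress the other classes if the spectrum is normalized, and blur regional density as well. Removing the largest spike could therefore repair both inputs at once, even with many scattered false calls remaining.

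Would exclusion destroy too much real signal? It could for C>T at CpG or the main ultraviolet contexts, but a class dominated by failed calls costs little to lose, and regional density offers partly redundant information. Diffuse mapping errors would resist these rules, though they seem less likely to create a sharp false signature, and you only need partial recovery.

I would request about five contractor days, expecting that a few rules, possibly just one or two, will do most of the work. I am moderately confident of that scale, less so of the exact count. Rank the classes by their excess of failed calls in the archive before the contractor starts, and keep the held-out tumours out of that selection.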